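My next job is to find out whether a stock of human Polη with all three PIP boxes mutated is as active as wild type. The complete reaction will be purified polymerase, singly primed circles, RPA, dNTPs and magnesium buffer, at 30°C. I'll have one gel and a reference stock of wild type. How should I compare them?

A binding mutant on coated DNA makes me pause, because a partner that occupies the substrate can hinder an enzyme unable to engage it. With RFC and ATP, this mutant extends less when given PCNA, even monoubiquitinated PCNA, probably because the loaded ring blocks the primer end. Its ubiquitin-binding domain can't help without a PIP box. Under those conditions I could misread low extension as poor catalysis.

That requires a clamp, though, and my reaction contains neither PCNA nor its loader. An ordinary side-by-side comparison will answer the question.

I'll run matched dilutions of both proteins around 1 nM for ten minutes, measure the fraction of primers extended, and compare them where the signal still rises with enzyme. With no clamp present, I can take any shortfall as lower basal activity in the mutant stock.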